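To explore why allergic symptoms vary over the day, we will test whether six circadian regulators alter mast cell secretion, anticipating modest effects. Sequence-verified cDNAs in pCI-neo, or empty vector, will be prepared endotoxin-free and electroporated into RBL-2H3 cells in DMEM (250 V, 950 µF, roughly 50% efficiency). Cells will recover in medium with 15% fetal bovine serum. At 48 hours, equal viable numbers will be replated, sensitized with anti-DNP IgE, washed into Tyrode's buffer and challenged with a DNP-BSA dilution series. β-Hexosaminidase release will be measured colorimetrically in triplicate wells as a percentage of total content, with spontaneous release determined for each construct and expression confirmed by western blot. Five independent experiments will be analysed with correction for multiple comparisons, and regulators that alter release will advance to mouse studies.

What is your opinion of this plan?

Several things could distort secretion after electroporation, so I'll consider cell damage first. The pulse is harsh, but empty-vector cells receive it too, and two days of recovery, endotoxin-free DNA and equal viable numbers should limit its influence. Measuring spontaneous release for each construct would expose leakiness, while expressing release as a percentage of total content allows for differences in granule stores. The antigen series should keep saturation from hiding a change in sensitivity.

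I am more concerned about which cells supply the signal. Only about half will carry the construct, but all of them contain and release β-hexosaminidase. As a rough example, if a regulator lowers release from 40% to 32% in expressing cells, the whole well falls only to 36%. That four-point difference could easily disappear into ordinary variation between electroporations, particularly with five experiments and correction across six regulators. Dilution could be worse by the time of challenge if expressing cells divide more slowly or lose plasmid.

None of the planned checks would reveal this loss. The western blot could show a strong band from the transfected fraction, and the antigen curves could look excellent, while a real regulator was recorded as inactive and dropped from the mouse work. Large effects would survive, but you expect modest ones. Overexpression in unsynchronized cells also cannot establish a daily rhythm, although that does not trouble me in a screen asking only whether these proteins can alter secretion.

I think the plan carries a substantial risk of false negatives, and I am fairly sure this justifies one change: restrict the measurement to transfected cells. I would include a small amount of GFP plasmid in every electroporation, including the empty-vector control, sort the fluorescent cells at about 24 hours, and let them recover before replating and sensitization. The same enzyme assay would then reflect mostly cells expressing the regulator, giving you a much sounder basis for choosing which ones advance.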